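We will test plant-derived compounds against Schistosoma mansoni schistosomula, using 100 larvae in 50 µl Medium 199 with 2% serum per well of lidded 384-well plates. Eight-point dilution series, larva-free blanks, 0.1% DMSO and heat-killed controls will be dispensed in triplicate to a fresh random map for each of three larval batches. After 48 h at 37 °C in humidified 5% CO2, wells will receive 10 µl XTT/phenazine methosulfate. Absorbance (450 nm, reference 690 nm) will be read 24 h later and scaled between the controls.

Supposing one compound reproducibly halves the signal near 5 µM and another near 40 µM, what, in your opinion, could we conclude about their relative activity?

The first thing I would consider is well position. Over three days, edge wells holding only 50 µl can lose water even under a lid, concentrating the drug and stressing the larvae. To create an eightfold potency difference, though, this would have to favour the same compound consistently. Your doses and controls are scattered afresh for each batch, so position effects should mainly add noise. Even a generous rough allowance of 10–20% evaporation would change concentrations only about 1.1- to 1.25-fold, far short of the gap you describe.

The other concern is that some plant compounds, especially polyphenols, reduce XTT directly or absorb near 450 nm. That would add signal and could make an active compound look weaker. To explain your result, the weaker compound would have to replace much of the lost larval signal at 5–20 µM, then give less total signal as its concentration rose further. That is unlikely if both curves fall smoothly to the heat-killed level. A raised floor or an upturn at high doses would be the warning, and including compound in some larva-free blanks would measure any contribution.

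I would therefore conclude that the first compound is roughly eight times more potent than the second at suppressing schistosomular metabolic activity under these conditions, assuming that halving means 50% on your control-scaled range. Report the two fitted IC50 values and their ratio, along with each curve's lower plateau, since greater potency need not mean a greater maximum effect. The values describe 48 h of exposure plus 24 h of colour development with compound still present. XTT alone does not distinguish death from metabolic suppression, so a look at motility and morphology would help before calling it killing, but the ranking stands and the 5 µM compound is the stronger candidate to follow up.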